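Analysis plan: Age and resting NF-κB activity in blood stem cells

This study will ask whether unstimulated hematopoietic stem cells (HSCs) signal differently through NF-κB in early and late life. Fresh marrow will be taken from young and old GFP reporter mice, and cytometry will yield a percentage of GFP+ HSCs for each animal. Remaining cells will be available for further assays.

These percentages arise by counting gated cells that cross a fluorescence cutoff, which need not mirror mean activity. In one NF-κB GFP line, they decrease in aging HSCs while separately assayed endogenous markers increase.

We will therefore jointly evaluate Il6 mRNA, surface IL-6R and surface TLR4 in fresh HSCs, with phospho-p65 in the stem and progenitor compartment. Stimulation and replating results will count as reporter characterization, without assigning a mechanism to any decrease. The endogenous markers will determine our primary conclusion.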